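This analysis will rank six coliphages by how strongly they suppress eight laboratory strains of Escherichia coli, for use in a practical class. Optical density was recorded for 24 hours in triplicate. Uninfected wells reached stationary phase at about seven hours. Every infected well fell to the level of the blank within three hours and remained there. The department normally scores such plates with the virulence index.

An area score reflects only the lysis that occurs before integration ends. Stopping at the control's plateau therefore undercounts hosts when a phage clears cultures later, which would call for a fixed 24-hour window. Here, all clearing was complete about four hours before the plateau, so nothing is missed. We will use the conventional endpoint. For each pair, we will calculate one minus the ratio of infected to control area, from infection to the onset of that control's stationary phase, then average the replicates and rank the phages by mean score.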